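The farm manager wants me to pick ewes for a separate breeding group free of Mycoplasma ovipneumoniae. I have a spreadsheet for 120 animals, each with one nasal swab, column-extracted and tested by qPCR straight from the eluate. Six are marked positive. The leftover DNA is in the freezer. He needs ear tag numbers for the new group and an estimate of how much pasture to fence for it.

This whole plan rests on 114 negatives that I cannot trust yet. Nasal extracts can stay so inhibitory after column purification that infected ewes read blank. I will retest every extract undiluted alongside a 1:10 dilution and count specific amplification in either. The six could multiply severalfold, though only the rerun will tell. Dilution still cannot clear a ewe, because nasal swabs may miss most carriers. Before giving him tags or acreage, I will have the remaining candidates swabbed in the nasopharynx, where target is richer and inhibition weaker, and test those both ways too.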